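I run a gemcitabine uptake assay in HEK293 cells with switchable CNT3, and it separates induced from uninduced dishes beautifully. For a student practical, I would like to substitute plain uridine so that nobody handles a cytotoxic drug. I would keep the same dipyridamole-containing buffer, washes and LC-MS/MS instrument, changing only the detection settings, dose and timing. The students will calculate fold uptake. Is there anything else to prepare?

Reselect the inhibitor, because success with gemcitabine does not carry over. Cells contain their own uridine, and blocking both equilibrative transporters may hold it in your controls. That mechanism is unconfirmed, but dipyridamole can roughly halve the uridine ratio even while boosting the induced signal.

Try 50 nM nitrobenzylthioinosine, which blocks ENT1 and usually keeps controls low. Before the class, test it alongside 5 µM dipyridamole and inhibitor-free buffer, with uridine-free dishes for each to reveal retention. Give the students the condition with the highest induced/uninduced ratio, calculated without blank subtraction.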